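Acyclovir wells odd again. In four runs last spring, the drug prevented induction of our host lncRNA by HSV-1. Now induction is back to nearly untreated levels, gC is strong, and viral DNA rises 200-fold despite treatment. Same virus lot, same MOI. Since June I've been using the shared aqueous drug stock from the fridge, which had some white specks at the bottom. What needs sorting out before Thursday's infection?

The acyclovir stock is my main suspect, and I need to replace it. The drug is poorly soluble in cold water, so the specks are probably precipitate and I've been underdosing. With viral DNA up 200-fold and strong gC, the block failed, so these runs don't contradict the spring lncRNA result.

1. I'll make fresh stock from powder at 50 mM in DMSO (11.3 mg/mL for the free base), check that it is completely clear, and freeze single-use aliquots at minus 20 °C. The shared tube should come out of use, since the specks could also be microbial growth, and its other users need to know.

2. A change in dose or timing is the next possibility. I'll match my spring notes, with 100 micromolar as a reasonable starting point if they're unclear. Drug should be present from an hour before infection and replaced after adsorption and every wash, with matched DMSO in the controls.

3. If there's time, one overnight infection will settle it. I'll compare vehicle, old stock and fresh stock, measuring viral DNA at 2 hours and about 18 hours. Fresh drug should hold DNA near input and sharply reduce gC. Otherwise, I'll add these wells on Thursday and check them before processing the lncRNA samples.

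4. Resistance is unlikely with the same virus lot. If fresh drug also fails, I'll check the powder and whether the cells have changed, then test an untouched virus aliquot. Phosphonoacetic acid at about 300 micrograms/mL is my fallback because it needs no activation by viral thymidine kinase.

Including phosphonoacetic acid on Thursday is worthwhile anyway, as it protects the run and checks for off-target effects of acyclovir. Both drugs also lower total viral RNA, which might itself prevent induction. That can wait, but before claiming the lncRNA needs replication, I'll test an ICP4 mutant, which transcribes immediate early genes abundantly without replicating.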